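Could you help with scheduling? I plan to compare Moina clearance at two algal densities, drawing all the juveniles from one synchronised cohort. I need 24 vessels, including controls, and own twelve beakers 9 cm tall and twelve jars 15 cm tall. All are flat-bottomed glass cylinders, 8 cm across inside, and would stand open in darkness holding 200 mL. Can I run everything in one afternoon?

Age differences would be the usual concern, but your single cohort takes care of them. Mixing containers also gives me pause, because animals can behave differently in differently shaped spaces. Moina swim more slowly and clear less when the water is deeper relative to its width, probably because climbing leads to more rest.

That requires a difference in the shape of the water, however. With the same bore and fill, both your vessels hold a column 4 cm deep, at a depth-to-diameter ratio of 0.5. The jars simply have more dry glass above it.

Use them interchangeably and run everything in one afternoon, with six grazed vessels and six grazer-free controls at each food density. Calculate clearance as usual.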